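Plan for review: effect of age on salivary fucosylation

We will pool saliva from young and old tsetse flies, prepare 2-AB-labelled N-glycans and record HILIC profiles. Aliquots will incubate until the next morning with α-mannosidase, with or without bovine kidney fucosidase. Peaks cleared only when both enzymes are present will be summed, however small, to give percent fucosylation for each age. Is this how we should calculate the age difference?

Review: Change what qualifies for the sum. Minor fucose-free tsetse glycans ending in GlcNAc can partly outlast mannosidase yet vanish with both enzymes, so changes in their abundance could masquerade as an age effect on fucosylation. For each age, run a β-N-acetylglucosaminidase-only digest beside an undigested control. Peak loss there reveals terminal GlcNAc. Since such glycans may also carry fucose, determine their compositions by mass spectrometry of undigested material. Sum only peaks whose compositions contain fucose, divide by total area in the undigested profile, and compare the ages on that figure.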